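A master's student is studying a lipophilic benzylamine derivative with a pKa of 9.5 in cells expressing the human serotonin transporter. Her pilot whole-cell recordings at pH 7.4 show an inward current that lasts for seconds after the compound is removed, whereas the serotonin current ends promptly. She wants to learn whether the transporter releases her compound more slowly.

Which bath should she use for her main dataset, and why?

She should use pH 5.5 for both substrates, checking that serotonin's Km barely moves. The neutral fraction, 1/(1 + 10^(pKa − pH)), drops from about 0.8% to 0.01%. Less amine then enters the cell to inhibit from inside or leak out later.

If the current still lingers in acidic buffer, has she shown slow release?

She has not, because even a small internal store can supply amine for rebinding. She should apply five to ten times Km, change within 100 ms to 100 µM cocaine at pH 5.5, and fit one exponential, treating serotonin the same way. Cocaine traps returning transporters before escaping amine can reactivate them.

What would equal rates in cocaine mean?

Rebinding would explain the entire apparent difference, and release would be no slower than the potassium-dependent return step, roughly 3 s⁻¹. Evidence for this behavior is narrow and differs among laboratories, so she should verify it with paired buffer and cocaine washes at two concentrations tenfold apart.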